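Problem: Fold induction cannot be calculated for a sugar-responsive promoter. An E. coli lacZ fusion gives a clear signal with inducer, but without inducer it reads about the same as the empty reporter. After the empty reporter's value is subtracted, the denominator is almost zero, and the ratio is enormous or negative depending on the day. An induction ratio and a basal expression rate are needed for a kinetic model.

An empty reporter can read higher than an insert's true background, because inserted DNA can alter read-through, transcript stability or translation. Subtracting it may erase real basal expression, however many cultures you average.

Inactivate every reporter-facing promoter in the same fragment with a −10 substitution (for sigma-70, adenine −11 to thymine), preserving length, junctions and regulator sites. Assay both versions together, with and without inducer. Divide the induced intact-minus-mutant difference by the uninduced difference, provided the latter is reproducibly positive. Until then, treat basal activity and the ratio as unresolved, and do not enter zero in the model.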